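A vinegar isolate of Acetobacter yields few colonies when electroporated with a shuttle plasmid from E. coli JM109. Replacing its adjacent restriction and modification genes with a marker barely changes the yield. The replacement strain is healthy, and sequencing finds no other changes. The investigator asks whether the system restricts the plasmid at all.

Methyltransferase loss can unsilence a nuclease that cuts methylated DNA, though how often is unknown.

Question 1. Does the unchanged yield show that restriction is weak?

No. A new barrier may have replaced the old one without any further mutation.

Question 2. Which comparison measures restriction?

Disable the endonuclease alone. Using unprotected plasmid, divide that strain's transformants per microgram by the wild type's.

Question 3. What would expose a substitute barrier?

The replacement strain would accept its own plasmid far better than wild-type-derived plasmid, and resupplying the methyltransferase would help only the methylated preparations.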